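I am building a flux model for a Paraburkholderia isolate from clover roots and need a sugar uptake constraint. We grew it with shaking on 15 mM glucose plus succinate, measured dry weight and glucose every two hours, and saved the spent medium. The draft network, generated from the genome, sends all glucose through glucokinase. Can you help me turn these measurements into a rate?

Modellers usually fit the glucose decline, but that counts gluconate left outside the cells as uptake. Cultures with no annotated glucose dehydrogenase can still accumulate most of their glucose as gluconate and consume it later. Whether yours does needs measuring.

Quantify gluconate and any 2-ketogluconate in your saved samples and uninoculated medium, and add them to glucose to get S in mM. Net sugar carbon consumed is 6 × [S(0) − S(t)] mmol/L. For your carbon uptake constraint, divide each interval's consumption by its duration and mean biomass concentration.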